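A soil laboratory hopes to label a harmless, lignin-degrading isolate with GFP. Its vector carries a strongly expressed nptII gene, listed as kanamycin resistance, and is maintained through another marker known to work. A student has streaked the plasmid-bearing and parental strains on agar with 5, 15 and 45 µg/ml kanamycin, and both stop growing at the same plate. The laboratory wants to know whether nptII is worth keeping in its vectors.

A streak grows when the active drug reaching its target stays below what the cells tolerate. That exposure depends on uptake, drug stability and inactivation by the resistance enzyme. Changing the compound or the medium can change all three.

Each pairing of drug d and medium m therefore has its own two thresholds: A(d,m), the lowest dose that stops the parent, and B(d,m), the highest that permits the carrier to grow. The gene is useful if B exceeds A for any pairing. Kanamycin agar samples just one, and even there both thresholds could lie unseen between 15 and 45 µg/ml.

It follows that the student should first widen the choice of drugs. NptII also inactivates neomycin, paromomycin and G418. Titrate each independently, alongside kanamycin, with both strains on agar and in broth. Wherever they stop together, subdivide the interval below that dose. Then try a concentration between A and B on fresh transformants beside a no-DNA control, and verify the plasmid.

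No analogue is guaranteed to work in this isolate. For now, record only that kanamycin agar gave no selection at three doses.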